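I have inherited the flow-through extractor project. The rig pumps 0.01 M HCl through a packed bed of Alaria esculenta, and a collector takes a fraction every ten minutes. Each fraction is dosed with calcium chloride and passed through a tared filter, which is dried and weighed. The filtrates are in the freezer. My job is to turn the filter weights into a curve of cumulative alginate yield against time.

First I need a sugar analysis of what is on those filters. Pumping the acid through a bed leaves the chemistry unchanged: it frees fucoidan and little alginate, and calcium brings down a mixture. The cakes might be richer in fucose than mannuronic acid, putting a weight-based curve severalfold too high, conceivably tenfold. That estimate rests on little evidence, and composition may drift during the run, so I cannot apply one blanket factor.

I'll wash, dry and reweigh each cake, then hydrolyse a portion alongside a reference alginate. Anion-exchange chromatography will give me mannuronic acid, guluronic acid, fucose and glucose, and I'll ash another portion. Each time point contributes cake mass × the recovery-corrected sum of the two uronic acid fractions × 0.907. The running total, divided by the dry seaweed loaded and multiplied by 100, gives my curve.

Dissolved alginate may have passed through, so I'll add ethanol to the filtrates and analyse those solids too. Until then, my axis reads "CaCl₂-precipitated solids, alginate content undetermined".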